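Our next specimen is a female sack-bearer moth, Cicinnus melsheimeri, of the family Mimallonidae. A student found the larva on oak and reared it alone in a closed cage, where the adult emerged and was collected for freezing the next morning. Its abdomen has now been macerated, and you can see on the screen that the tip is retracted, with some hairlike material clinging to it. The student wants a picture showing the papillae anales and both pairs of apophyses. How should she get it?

She should brush it clean, extend it and photograph it in the ordinary way.

Some of you will have hesitated on hearing the family name. Female mimallonids can carry loose setae in pouches beside the papillae anales, apparently acquired from a male during mating, and extending the segments can drive most of them out. With a moth caught at a lamp, we would therefore photograph the retracted tip first and keep whatever came out of it.

But think about where this animal spent her adult life. She emerged alone in a closed cage and went from there to the freezer. No male ever touched her, so she has no male setae to lose. The material on the screen is her own covering, and an extra series of photographs and vials would preserve no evidence of transfer.

So our student puts the abdomen in dilute ethanol, removes the scales and strokes the soft segments slowly rearward. She spares any sacs attached to the apophyses, stains lightly, takes dorsal and ventral views, and stores the preparation in glycerol.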